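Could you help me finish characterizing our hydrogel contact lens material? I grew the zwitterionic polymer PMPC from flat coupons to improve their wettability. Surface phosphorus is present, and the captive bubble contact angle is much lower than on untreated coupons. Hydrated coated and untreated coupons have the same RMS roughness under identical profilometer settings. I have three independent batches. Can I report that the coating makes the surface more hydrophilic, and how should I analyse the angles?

The matching roughness of your coated and untreated coupons is what settles this. A large gain in wetting deserves suspicion when a brush has grown unchecked and made a gel severalfold rougher. On an implant, that can mean worse fibrosis than with no coating, and the remedy is to shorten the chains with sacrificial initiator. Your surface has not roughened, so you can read the angles in the normal way and keep your recipe.

1. Equilibrate all coupons in the same buffer at the same temperature, and keep bubble volume and reading time constant.
2. Measure several positions per coupon, and average them to one value for each coupon.
3. Calculate the difference between coated and untreated coupons within each batch. Report the mean difference and its uncertainty, treating batches as the independent replicates.
4. Present the phosphorus and roughness data alongside the angles, since they support a chemical explanation for the change.

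If the decrease holds across batches, go ahead and report that PMPC makes this material more hydrophilic.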